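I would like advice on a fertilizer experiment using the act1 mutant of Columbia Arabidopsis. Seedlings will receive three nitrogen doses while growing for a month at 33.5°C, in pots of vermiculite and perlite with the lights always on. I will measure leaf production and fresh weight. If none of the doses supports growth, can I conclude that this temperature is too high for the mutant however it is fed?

You could not conclude that in ordinary chamber air. To grow for weeks beyond about 32°C, act1 needs a relative humidity of around 80% or above, though this hasn't been rigorously tested. Every dose might fail for that shared reason. Give all doses humid air by default. Should that require a purchase, first keep a few seedlings at 33.5°C for a month with normal watering, with sub-irrigation, or with normal watering plus 80% humidity, and count new leaves. Improve your watering if sub-irrigation suffices, and buy the humidifier if only humid air does.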